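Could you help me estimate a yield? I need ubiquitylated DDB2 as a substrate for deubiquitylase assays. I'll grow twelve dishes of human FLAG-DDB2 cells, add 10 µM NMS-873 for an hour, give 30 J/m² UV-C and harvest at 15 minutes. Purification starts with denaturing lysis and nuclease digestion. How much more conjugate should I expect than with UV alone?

Losing DDB2 in the chromatin pellet would be the common fear, but your nuclease step covers that.

What catches my eye is that you start preserving a product an hour before you start making it. Meanwhile, everything else being preserved can soak up the shared raw material. Other p97 substrates may thus hold the ubiquitin that DDB2 needs, leaving you twelve dishes of largely unmodified protein.

So you could get less. Pretreating with NMS-873 can sharply reduce UV-induced ubiquitylation, probably through loss of free ubiquitin, even while more DDB2 sits on chromatin. MG132 can do the same. There is no established fold change, and experience varies among labs, so check before scaling up.

Try vehicle, pretreatment, and drug added just after UV, each with an unirradiated partner, and compare ubiquitin per recovered DDB2. Adding it late is an untested idea. Unless a drug condition clearly wins, make your batch with UV alone.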